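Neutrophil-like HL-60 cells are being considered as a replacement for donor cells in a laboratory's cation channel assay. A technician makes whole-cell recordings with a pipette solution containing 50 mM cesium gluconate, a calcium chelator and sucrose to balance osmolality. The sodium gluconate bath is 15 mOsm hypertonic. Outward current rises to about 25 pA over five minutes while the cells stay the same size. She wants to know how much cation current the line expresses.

**1. Can she assign all 25 pA to cations?**

She cannot yet. In primary neutrophils, exchange with the pipette solution activates LRRC8A-dependent anion current even when cell volume stays constant or falls. Gluconate passes through these channels with about 0.16 times the permeability of chloride. Her low-salt pipette could also magnify the current severalfold. HL-60 cells need not behave identically, but her precautions do not exclude it.

**2. How should she rebuild the assay?**

The essential change is continuous anion channel block. Amphotericin perforated patch is the alternative, but it would not admit her chelator and may allow spontaneous NADPH oxidase activation. She should take these steps.

- Add 100 µM NPPB to all baths, or try 10–20 µM DCPIB. Avoid tamoxifen, which acts slowly and later produces large leaks.
- Test the chosen drug on the desired cation current, preferably in perforated patch, before adopting it.
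- Retain gluconate in place of most chloride on both sides.
- Replace pipette sucrose with salt until ionic strength approaches 150 mM. Calculate I = ½Σcz² over all ions, where c is concentration and z is charge. Thus, 140 mM cesium gluconate contributes ½(140 + 140) = 140 mM before the chelator and other ions are counted.
- Suppress unwanted proton current with 100 µM free Zn²⁺, checking that the target tolerates it. Zinc leaves the anion current intact. Raise total zinc and calcium to allow for binding by gluconate.

**3. How will she know that it worked?**

She should track pilot cells from break-in to the assay's end. An outwardly rectifying component that grows over minutes, appears instantly on stepping and has no tails is suspect. Sag beyond about +90 mV adds evidence, but its absence clears nothing.

She should then substitute chloride for bath gluconate, preserving free divalent concentrations and correcting junction potentials. Extra outward current signals inadequate block. Losing inward current in NMDG would not identify the outward carrier.

The evidence for needing NPPB in gluconate is qualitative, so she must judge her own residual current against the size of her signal.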